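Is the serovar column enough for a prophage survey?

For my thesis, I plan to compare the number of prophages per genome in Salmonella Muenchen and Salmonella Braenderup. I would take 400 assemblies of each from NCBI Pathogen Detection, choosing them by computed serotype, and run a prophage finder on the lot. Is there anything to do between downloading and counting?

Best answer: Yes, type them yourself with SeqSero2. NCBI's column comes from that program too, yet about 5% of its Muenchen entries get another name when the assemblies are typed locally, usually Valdosta. You could end up crediting Muenchen with a separate group's prophages. Whether Braenderup is affected is an open question, which the same check will answer for your set.

Run both reads and assemblies, and keep labels that both confirm. Where the two runs differ, inspect the antigen genes. Put aside likely mixtures, which show multiple bettercallsal calls and SISTR quality warnings. For unmixed genomes given the same new name twice, build a tree of the disputed antigen's genes (fliC for Valdosta), and cluster the core genome MLST profiles and pangenome, with references for both serovars.

Will that guarantee correct names? No. It shows whether several kinds of genomic evidence agree, and its reliability as a relabelling rule is unproven. For your survey, count the confirmed genomes, exclude groups that local calls and all the trees place elsewhere, and list the remainder as unresolved.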